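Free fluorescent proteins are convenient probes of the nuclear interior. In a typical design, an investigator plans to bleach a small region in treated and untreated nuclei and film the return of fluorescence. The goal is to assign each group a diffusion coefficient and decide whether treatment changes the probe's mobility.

The coefficient, D, depends on the model used to extract it. For EYFP in feline kidney cells, replacing the instant-bleach formula with a realistic simulation that permits a slow pool raises estimates about two- to threefold. Moreover, an apparent 1.5-fold difference between conditions can be reproduced by making a few percent of molecules slow while leaving the fast D alone. Evidence that such molecules exist is mixed across laboratories, so every condition needs its own test.

Begin by simulating the true bleach timing inside each group's nuclear outline. Fit one component and examine early and late residuals from independent experiments. Purified protein in viscous solution serves as a control: a misfit there calls for correcting the imaging or model.

Admit a second component only when it eliminates a repeatable mismatch confined to nuclei. Such a fit does not establish two populations, since chromatin might instead impede all the molecules. Report one D where one component suffices, and otherwise compare fast D and slow fraction as separate descriptions of recovery.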